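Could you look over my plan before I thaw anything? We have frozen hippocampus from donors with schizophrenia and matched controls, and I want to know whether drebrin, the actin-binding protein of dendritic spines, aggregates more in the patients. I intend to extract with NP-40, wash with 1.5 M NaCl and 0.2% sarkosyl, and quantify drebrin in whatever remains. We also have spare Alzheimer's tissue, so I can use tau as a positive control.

Those washes leave actin behind, so your pellet may mostly contain functional drebrin. Losing that pool could lower the signal even while aggregates increase, and recovering tau would not warn you.

Pilot a harsher, cold preparation on your spare tissue, keeping the pellet through 0.5% Triton, 1.6 M sucrose, 1 M NaCl with DNase overnight, and 0.5% sarkosyl. Require both undetectable actin and retained aggregated tau. Wash harder if actin persists, and more gently if tau vanishes. Then judge drebrin aggregation from that fraction, blotting each donor's homogenate and mild pellet alongside.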